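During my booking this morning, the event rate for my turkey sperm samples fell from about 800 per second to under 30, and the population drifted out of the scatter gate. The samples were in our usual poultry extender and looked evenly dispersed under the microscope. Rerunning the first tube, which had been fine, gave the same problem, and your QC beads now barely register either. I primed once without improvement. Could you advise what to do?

This sounds like a partial clog in the sample probe or flow cell. Since the beads fail too, the fault is in the instrument, and one prime often won't clear it.

First check that the sheath tank is filled and sealed, the waste isn't full, the sheath filter has no trapped air and your tube seals without cracks. Then run 10% bleach for 10 minutes on high, followed by water for 10 minutes. Prime twice and rerun the beads.

If their rate and position recover, carry on, filtering samples through 40 µm mesh and running water between them. Otherwise, please stop and leave it on water so we can clear the probe or arrange service.

Rerun anything acquired after the slowdown, ideally with fresh semen, as turkey sperm deteriorate within hours.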